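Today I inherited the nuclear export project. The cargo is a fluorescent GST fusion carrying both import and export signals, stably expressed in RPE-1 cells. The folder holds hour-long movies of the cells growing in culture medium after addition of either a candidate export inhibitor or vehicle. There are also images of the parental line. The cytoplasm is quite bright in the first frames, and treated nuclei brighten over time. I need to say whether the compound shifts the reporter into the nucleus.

My first question is whether I can trust that bright cytoplasm. If I had pipetted purified cargo onto digitonin-permeabilized cells, some might be bound to the leftover cytoplasmic structures and be passing for exported protein. I would then try 0.01% Triton X-100 in the transport buffer and make sure nuclei still kept antibodies out.

But these cells are alive in medium and produce their own reporter. There are no extracted remnants and no transport buffer. A protein with an export signal belongs in the cytoplasm, and that pool is part of what I want to measure. Detergent would only risk injuring the cells.

I will do the standard analysis. For each frame, I will measure a nuclear region and a cytoplasmic ring, subtract the parental line's background from each, and divide the first by the second. I will follow at least 30 cells per treatment and compare their change from baseline with vehicle, using independent experiments as replicates. A greater rise will show a nuclear shift, although proving that export is the target will take a separate test.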